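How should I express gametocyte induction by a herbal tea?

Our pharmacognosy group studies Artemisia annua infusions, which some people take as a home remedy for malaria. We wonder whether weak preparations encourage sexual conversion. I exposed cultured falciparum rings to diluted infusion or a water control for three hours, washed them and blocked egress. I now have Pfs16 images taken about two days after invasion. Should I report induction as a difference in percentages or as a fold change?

Best answer: A fold change is fine, but those images give you a fold change in marker positivity. Your plant contains artemisinin, and its derivative dihydroartemisinin can make more ring-treated parasites stain for Pfs16 in that cycle without a detectable excess of developing gametocytes. The evidence is slim and may not carry over to tea, so test both readouts on one set of cultures.

Use a dilution that leaves most parasites alive in an unblocked culture. Expose on day 0, wash, then halt multiplication with N-acetylglucosamine. Measure parasitaemia for tea and water separately on day 1, before egress. Most importantly, continue to day 4 and count only gametocytes you can recognise beyond doubt on Giemsa, such as D-shaped or elongated forms.

For each arm, calculate 100 × day-4 gametocytaemia / day-1 parasitaemia, and give gametocytaemia too. A later pair of smears will check for slowed development.

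Now set the tea-to-water conversion ratio beside the Pfs16 ratio. Without support from the smears or an independent reporter, a staining increase leaves induction unproven.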